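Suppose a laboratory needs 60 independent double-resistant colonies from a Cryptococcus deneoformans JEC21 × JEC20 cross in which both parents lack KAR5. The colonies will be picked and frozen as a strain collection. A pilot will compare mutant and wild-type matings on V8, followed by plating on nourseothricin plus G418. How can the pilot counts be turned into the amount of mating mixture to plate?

Begin with how a colony arises. Let N be the number of cells plated, p the joined pairs formed per cell, f the fraction of those pairs that fuse, and r the colonies recovered under selection per fused pair. The expected count is:

C = N × p × f × r.

Plating thus gives the combined yield, Y = C / N = p × f × r, without separating its factors.

That matters when someone wants f. With KAR5 missing from both of these parents, colony yield falls to about a third, while joined cells fuse about as often as wild type. Whether p or r accounts for the loss is unsettled. A claim that joined cells fail to fuse would require scoring fluorescent mixing.

Here the laboratory wants colonies to pick. The quantity it needs is Y itself, and any division of the loss among the three factors gives the same plating requirement. Ordinary counting is the right measurement.

1. Mix equal numbers of the two parents and set up replicate mutant and wild-type patches on V8.
2. Harvest at the time you will use for the collection, resuspending each patch in a known volume.
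3. Spread measured dilutions on double-drug plates. Plate each parent alone too, to confirm that neither grows.
4. Calculate colonies per milliliter as colonies counted × dilution factor / milliliters plated.
5. Divide the target number by that concentration to obtain the volume of undiluted suspension required.

Expect to need around three times as much mutant mixture as wild type, but use the pilot value for the final calculation and allow some excess. Colonies from one patch can be siblings, so pick from separate patches to ensure independence, applying the calculation to each.

Count the pilot plates as usual, scale up from the measured yield, and pick the 60 colonies.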